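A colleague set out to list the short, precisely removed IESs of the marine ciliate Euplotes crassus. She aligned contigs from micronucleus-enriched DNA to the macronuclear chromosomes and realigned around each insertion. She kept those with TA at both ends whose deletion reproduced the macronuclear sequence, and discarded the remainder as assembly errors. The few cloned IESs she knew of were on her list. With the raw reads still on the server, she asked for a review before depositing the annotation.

Her accepted calls can stand, but the discarded insertions need another look. When two IESs flank a retained stretch of just a few bases, the aligner merges them into one gap. A single cut between the outer TAs takes away that stretch and one retained TA too, so her filter would usually throw out two real elements. Recovering a few cloned IESs offers little reassurance, because none may belong to such a pair.

She should complete the work as follows.

1. Rerun the filter over every equivalent gap position, this time keeping what fails.
2. Map the germline reads to the macronuclear assembly and locate excess alignment ends, setting chromosome ends aside. Leave TA out of the criteria so that its frequency can serve as a check.
3. Match these sites to the accepted calls. For each unmatched site, recover the discarded insertion or build a local assembly.
4. Try two deletions on each unmatched site and each failure. This is the step that recovers the missing elements. Find two neighboring TAs at the macronuclear junction and seek them, with identical bases between, within the germline segment. Try spacers from one base to the shortest distance the aligner reliably separates.
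5. Annotate two IESs if each is TA-bounded, neither is shorter than her smallest confident Euplotes element, their lengths total the net insertion, and deleting both gives the exact macronuclear sequence. Count one TA per element, and mark sites with several solutions.
6. Require reads covering the spacer and both outer junctions, since short matches arise easily in AT-rich sequence. Sequence PCR products from a sample of discordant sites using independently prepared DNA.

That validation matters because the procedure is unbenchmarked, and she cannot assume any particular frequency of pairs in her species. Her deposit should also treat nested IESs separately. They leave no somatic junction of their own, and finding them takes excision intermediates or a line that keeps the outer element.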